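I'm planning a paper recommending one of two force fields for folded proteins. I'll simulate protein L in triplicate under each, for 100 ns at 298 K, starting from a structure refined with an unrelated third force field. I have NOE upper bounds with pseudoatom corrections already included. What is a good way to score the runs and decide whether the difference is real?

Best answer: Many people would first ask whether the reference structure favours one contestant, but neither was used to refine yours.

Look instead at what your replicates have in common: a single system judged in a single way. Their scatter cannot include the effect of choosing differently. When network layers are matched to auditory brain regions, fresh listeners confirm the best layer while a different metric picks another. Your fresh runs could similarly confirm a winner that belongs only to protein L and its NOEs, making your recommendation overconfident.

NOEs are ensemble averages, so pool first, using R = [mean(r^−6)]^(−1/6) over all three runs, as your windows far exceed the tumbling time. Average max(0, R − bound) over all restraints. If the largest violations converge on one residue, check its assignment and make any correction for both force fields.

For the recommendation, repeat this on dozens of proteins and add J-couplings, hydrogen bonds and secondary structure. Test each metric in a mixed-effects model with force field fixed and protein random, control the false discovery rate, and report trade-offs alongside effect sizes.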